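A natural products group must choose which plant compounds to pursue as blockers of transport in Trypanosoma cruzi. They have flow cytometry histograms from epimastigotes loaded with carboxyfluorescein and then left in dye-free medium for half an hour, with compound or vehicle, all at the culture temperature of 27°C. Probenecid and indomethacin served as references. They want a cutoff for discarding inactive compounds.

Any cutoff depends on how far a true blocker can shift the histogram. As a simple model, let fluorescence start at L and decay with pump rate k and leak rate b. After time t, controls hold L × exp[−(k + b)t]. A compound blocking a fraction f of pumping leaves L × exp[−((1 − f)k + b)t].

Dividing treated by control gives the inhibition index, exp(fkt). When kt is small, even complete blockade gives nearly 1, so useful compounds get discarded. Warming probably raises k, which would explain why inhibitor responses in epimastigotes can be several times clearer at 37°C than at their growth temperature.

Before discarding anything, repeat the 30-minute loading and 30-minute efflux at 37°C, alongside 27°C for insect conditions. Keep f large for the references by using about 7.5 mM probenecid, 600 µM indomethacin and 200 µM MK-571. Calculate the index from median fluorescence against each temperature's own control.

The derivation assumes equal L and living cells, so measure aliquots iced after loading and check viability at 37°C. Warming does not help every treatment or strain, so inspect both arms before shortlisting.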